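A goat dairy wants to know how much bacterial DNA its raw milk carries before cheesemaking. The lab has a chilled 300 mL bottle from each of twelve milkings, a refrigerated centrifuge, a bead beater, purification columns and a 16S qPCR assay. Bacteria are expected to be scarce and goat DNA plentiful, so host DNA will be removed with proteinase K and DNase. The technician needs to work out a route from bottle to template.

Most people would spin the milk first and clear the resulting clot with a little EDTA. To see why that falls short, follow the material that produces the Ct.

Casein travels in micelles held together partly by calcium phosphate. Spinning packs them around the bacteria. EDTA binds calcium and disperses suspended micelles, but a brief treatment of a packed clot need not do the same, even with enough chelator on paper. Leftover casein probably then interferes with proteinase K during host depletion.

Each PCR cycle multiplies product by 1 + E, where E is efficiency, so the signal ratio is (1 + E)^ΔCt. In cow's milk, expect spinning first to cost about 1.6–2 cycles, or three- to fourfold when E is near 1. The clot should therefore be prevented.

1. **Before any spin, mix 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE**, giving 30 mM EDTA.
2. Spin at 13,000 × g for 20 minutes at 4 °C. The pellet should not be clotted. Remove the fat and all but 1 mL of supernatant.
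3. Resuspend, spin at 16,000 × g for one minute, and keep the pellet in 100 µL.
4. Add 880 µL quarter-strength Ringer's solution and 20 µL proteinase K (20 mg/mL). Incubate for 30 minutes at 55 °C, spin at 5,000 × g for five minutes, and discard the supernatant.
5. Digest with 10 U DNase I in 100 µL magnesium-containing buffer for 20 minutes at 37 °C. Inactivate for 10 minutes at 85 °C.
6. Lyse with lysozyme and mutanolysin, then proteinase K, for 30 minutes each. Bead-beat and purify on a column.
7. Run 16S qPCR against blanks. Total DNA is a poor guide because depletion should cut it roughly tenfold.

The evidence is thin and concerns cow's milk. Compare both orders on replicate aliquots of one goat milk, diluting templates to detect inhibition, and then keep one order throughout.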